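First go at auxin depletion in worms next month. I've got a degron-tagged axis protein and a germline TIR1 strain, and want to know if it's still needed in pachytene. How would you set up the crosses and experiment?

Build a strain homozygous for both the degron allele and TIR1. Cross TIR1 males to degron hermaphrodites, self the F1, and genotype F2s by PCR, expecting one in sixteen if unlinked. Check viability and male frequency without auxin.

Put young adults, about 20 hours after L4, on 1 mM auxin plates kept dark. Dissect at one, two and four hours to find the earliest complete depletion, trying 4 mM if axis signal persists. Include ethanol controls and TIR1-only worms on auxin. Treat any degron/+ siblings on auxin as a partial-loss group, since destroying incorporated subunits may destabilize the axis despite a wild-type allele. This varies between proteins, so check against degron/+ on ethanol.

Nuclei move roughly one row per hour, so after four to six hours, mid and late pachytene nuclei will have lost the protein after synapsis. Stain for your protein, SYP-1 and RAD-51, and score COSA-1 if available. Longer treatments mix maintenance defects with failed assembly.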